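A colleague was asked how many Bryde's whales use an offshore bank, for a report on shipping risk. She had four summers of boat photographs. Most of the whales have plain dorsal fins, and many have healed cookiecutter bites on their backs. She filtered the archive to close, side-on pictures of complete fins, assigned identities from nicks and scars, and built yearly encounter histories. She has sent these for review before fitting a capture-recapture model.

The encounter histories need rebuilding first. Her filter suits fin outlines, but these whales are mostly recognized by pits, which can show better from an angle, probably through shading. If the frame linking two sightings was removed, one whale becomes two and the estimate can rise.

She should restore every picture with readable detail, including distant, approaching, departing, and finless views, along with clear pictures of unmarked whales. For body marks, she should add only focus (1, 4, or 9, best to worst) and contrast (1, 3, or 9). Sums of 2–4 are excellent, 5–7 good, 10 fair, and 12 or more poor. Angle and fin visibility belong in a separate fin grade.

She should then rematch, requiring two examiners to agree, one conspicuous feature, and multiple body marks wherever the fin is plain. The benefit of angled views has not been quantified, so matching a subset with and without them will show whether it matters here.

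Finally, she should draw the model's input as a separate subset, using consistent quality criteria independent of how well marked each whale is.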